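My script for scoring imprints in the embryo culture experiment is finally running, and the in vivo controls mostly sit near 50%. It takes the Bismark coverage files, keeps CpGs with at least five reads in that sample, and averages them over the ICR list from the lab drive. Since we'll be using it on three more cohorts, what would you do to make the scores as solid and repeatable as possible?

I'd first fix the set of CpGs being scored. Filtering per sample means each average uses different sites, so coverage differences can masquerade as methylation changes.

1. Verify the ICR list's source and genome build, and inspect regions where controls fall outside 40 to 60%. Listed boundaries can split or truncate an ICR, so plot gaps and 1 to 2 kb flanks too. Merge or extend only where controls stay near 50%, ideally confirming with allele-specific data.
2. Merge strands, then freeze a list of CpGs with at least five reads in about 90% of each group.
3. Report depth and CpG count with every score, marking it missing below about 80% of listed sites.
4. Check conversion and duplication, since few original molecules can mimic imprint loss.
5. Compare against each cohort's own controls, accounting for litter and counting outlying embryos, which means can hide.
6. Version the script, lists and software together, keeping this cohort as a test to rerun after changes.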